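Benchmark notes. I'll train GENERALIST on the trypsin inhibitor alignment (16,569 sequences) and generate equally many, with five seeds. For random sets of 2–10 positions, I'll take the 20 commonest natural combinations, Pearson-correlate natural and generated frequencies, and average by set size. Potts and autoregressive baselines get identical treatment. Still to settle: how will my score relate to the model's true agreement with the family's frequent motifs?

Let's walk the alignment through each step and see what else happens to it. Choosing random positions mixes nearly invariant sites, such as the disulfide cysteines, with variable ones. Conserved sites add little difficulty, and gaps count as motifs if we keep them, so we need the same position sets, gap rules and sequence weights throughout.

Then we keep the top 20. Could that flatter a model that gets rare combinations wrong? It would if we claimed accuracy over the whole distribution, but our target is the frequent motifs. Extending far into the tail would mostly add counts of one or two. The exact cutoff will move the number a little, but it asks every model the same relevant question.

Generating a finite sample adds counting noise. As a rough illustration, if our 20 counts average 50 with a standard deviation of 40, Poisson noise lowers a perfect correlation to about 0.98. For ten variable positions, with counts averaging 13 and a spread of 6, it could fall to about 0.85. With 16,569 sequences from a small, conserved domain, we should usually be nearer the first case. Five seeds show the scatter, though averaging their scores doesn't remove this slight downward bias.

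Finally, Pearson correlation discards scale, so halving all 20 frequencies would leave it unchanged. For that to mislead us, a model would have to lose probability almost proportionally across the motifs. Some shrinkage is plausible at larger set sizes, but real errors usually disturb the relative frequencies too, and a plot against the identity line will show it.

So our score should track the true agreement in relative frequencies of this alignment's common motifs closely, reading slightly low as set size grows. A bootstrap of the alignment gives us the sampling ceiling. The baseline comparison is fair for that purpose, while rare motifs and sequence novelty remain separate questions.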